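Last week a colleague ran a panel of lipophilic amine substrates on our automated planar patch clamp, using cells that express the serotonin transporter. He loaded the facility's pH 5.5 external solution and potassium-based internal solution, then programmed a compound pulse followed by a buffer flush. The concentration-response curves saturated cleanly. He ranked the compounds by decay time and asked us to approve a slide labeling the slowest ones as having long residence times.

The flush contained no blocker, so transporters were free to bind any amine seeping back out of the cells. Starting at pH 5.5 was right, since it limits entry of the neutral base and largely protects amplitudes. However, clean curves do not guarantee clean decays, and his ranking could reflect back-diffusion.

He should keep the acidic solution and reprogram the run to go from substrate, at five to ten times Km, immediately into 100 µM cocaine at pH 5.5. Serotonin wells need the same sequence. He must also verify that the chip exchanges solution within 100 ms, or use a faster rig.

Single-exponential fits may then put every compound alongside serotonin, near 3 s⁻¹. That would leave nothing to rank, because the transporter's return step would be setting the rate. Only compounds that remain slow are candidates for slow release or a slow conformational transition.

Support for this remedy is limited and reports from elsewhere are mixed, so he should include buffer-only wells for comparison. The slide should wait.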